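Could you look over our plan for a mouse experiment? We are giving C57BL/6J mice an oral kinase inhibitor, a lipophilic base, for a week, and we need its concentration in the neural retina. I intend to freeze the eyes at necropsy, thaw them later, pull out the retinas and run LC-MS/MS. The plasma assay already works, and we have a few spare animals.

Those retinas could read several times too high. Lipophilic bases often accumulate in the melanin of the retinal pigment epithelium (RPE) and choroid, and thawed retina carries pigment away with it. If that tissue is 100 times richer in drug, 1% contamination by mass doubles your answer.

Firm the layers with a brief fixation so that they part cleanly. Collect any ocular fluids before enucleation, then place each trimmed eye in 2 mL of 10% neutral buffered formalin at room temperature. Start with 90 minutes, which is the rat timing and may need adjusting for mice. Blot, remove the anterior tissues and lens, quarter the cup, clear the vitreous and lift off the retina. Discard heavily pigmented pieces and confirm separation histologically.

Drug loss can be surprisingly small, but test it in your spare mice after dosing. Fix one eye, dissect the other fresh, and assay retina, RPE-choroid and sclera together in each. Percent recovery is 100 × fixed/fresh concentration. This checks overall loss, though it cannot exclude retinal loss or movement between layers.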